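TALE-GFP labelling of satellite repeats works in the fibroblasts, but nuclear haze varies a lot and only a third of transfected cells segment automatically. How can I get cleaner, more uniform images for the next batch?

Your best bet is to lower and narrow the TALE-GFP expression. Most haze is unbound protein, and transient transfection gives each cell a very different dose, so probably only the low expressers are segmenting. You can check in your existing images by plotting segmentation success against mean nuclear GFP, which also tells you what brightness to aim for.

For the next batch, try your current amount of TALE plasmid alongside a third, a tenth and a thirtieth of it, keeping total DNA constant with empty vector. Image at 24 and 48 hours, and choose by spot-to-nucleoplasm contrast and the number of usable cells. If you are using CMV or CAG, a weaker promoter such as PGK or UbC should also help. I'd choose that over adding a degron, which can remove bound protein too and may dim the spots if your TALE dissociates slowly.

For lasting uniformity, make a stable pool and sort a narrow, dim GFP gate. A doxycycline-inducible version lets you tune the level, starting with about 10 to 500 ng/ml. PiggyBac is a good delivery route, since TALE repeats tend to recombine in lentiviral vectors. With primary fibroblasts that won't tolerate long selection, sort the transient transfectants or use mRNA instead.

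Image in phenol red-free medium, ideally on a spinning disc, with z-steps of about 0.3 to 0.5 µm and no saturated spots. If you are fixing anyway, try 30 to 60 seconds of 0.1% Triton in cold CSK buffer first to remove free protein. Compare with an unextracted coverslip, because bound TALE can wash out too.

You may also rescue much of the current batch. Outline nuclei with a DNA stain if you have one, apply a top-hat filter somewhat larger than the foci, and threshold each nucleus against its own background. Use the same brightness limits across conditions so that you aren't selecting different cells in each. If even dim nuclei have poor contrast, binding is the more likely limit, and I'd try a TALE against another part of the repeat.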